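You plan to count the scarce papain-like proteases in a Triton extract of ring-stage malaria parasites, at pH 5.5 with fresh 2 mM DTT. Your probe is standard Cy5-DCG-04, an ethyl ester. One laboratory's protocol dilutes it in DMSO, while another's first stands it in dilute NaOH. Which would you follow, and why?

Model answer: Oxidation of the catalytic cysteines is the obvious concern, but fresh DTT takes care of that.

What separates the protocols is that a reagent suited to living cells is being used without them. Groups that help a compound cross membranes are often left for cellular enzymes to remove. An extract may do this poorly, so the experiment may run on the precursor.

Here the group is the ethyl ester. Removing it exposes a carboxylate that probably helps position the probe in the active site. With the ester and scarce targets, most bands can be nonspecific, so the count would be too high even while faint proteases were missed.

I would follow the second protocol, because hydrolysis to the free acid can improve specificity. Just before use, I would incubate the probe for one hour in 10 mM NaOH and 10% DMSO, then label at 1 µM for an hour. I would count only bands that disappear after a 30-minute preincubation with 10 µM E-64.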